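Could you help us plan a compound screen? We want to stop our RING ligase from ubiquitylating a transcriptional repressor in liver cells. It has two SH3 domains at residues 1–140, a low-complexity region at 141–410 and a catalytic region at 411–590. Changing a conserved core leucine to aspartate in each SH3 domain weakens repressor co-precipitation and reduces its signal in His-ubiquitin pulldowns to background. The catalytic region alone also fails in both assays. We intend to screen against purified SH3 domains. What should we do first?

First establish that the ligase needs those domains, because your choice of target depends on it. Your mutant carries two probably misfolded domains that could impair the remaining protein. Your short construct also lacks 270 linker residues. You could get both results even if the repressor binds perfectly well without the SH3 domains.

1. Delete both domains and keep everything else. Confirm where the second predicted fold ends, then express residues 141–590 with the low-complexity region intact. This is the construct that matters most.

2. Measure binding by co-immunoprecipitation. Separately, pull down His-ubiquitin under denaturing conditions and blot for the repressor. Include wild type, empty vector and an inactive RING mutant to reveal the endogenous background, and match ligase expression.

3. If the deletion works, the domains are dispensable in this assay, whatever the leucine mutant does. Put the SH3 screen on hold and consider screening for loss of repressor ubiquitylation instead. If the deletion fails, try other boundaries and check folding or self-ubiquitylation. Consistent failure of otherwise healthy deletions would support your target.

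4. Map binding by testing the isolated SH3 pair beside the deletion and your catalytic fragment. The pair might bind alone and still be unnecessary, so that result cannot justify the screen.

5. Before screening a particular pocket, substitute its exposed contact residues and verify that the domain still folds.

6. If a related ligase naturally lacks SH3 domains, test it too, working out its boundaries independently. Also alter the proposed docking motif in the repressor, since another part of the ligase could recognize that same motif.

The evidence for this kind of false requirement is limited and comes mainly from qualitative overexpression blots. Your mutant may be giving the right answer, and the deletion is a cheap way to check. Confirm the outcome near endogenous expression before committing to the target or abandoning it.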